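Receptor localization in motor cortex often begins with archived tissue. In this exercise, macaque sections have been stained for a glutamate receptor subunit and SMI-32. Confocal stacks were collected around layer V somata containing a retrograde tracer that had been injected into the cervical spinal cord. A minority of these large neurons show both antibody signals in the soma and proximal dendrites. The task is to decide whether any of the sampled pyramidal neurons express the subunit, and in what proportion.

Overlap with SMI-32 can mislead when that antibody is the only evidence of cell type, because it also labels some large multipolar neurons that are probably interneurons. Here, however, every sampled soma contains tracer carried back from the spinal cord. Corticospinal neurons are pyramidal cells, and cortical interneurons do not send axons there. Identity is already established, so ordinary colocalization scoring answers the question.

1. Inspect the usual controls. Confirm that the receptor antibody is validated for this tissue, and use single-label sections to exclude bleed-through, especially from the tracer. Check an unstained section for lipofuscin, which fluoresces in several channels in adult primate neurons.

2. Set the criterion for receptor positivity from background and negative controls before counting. Apply it to stacks acquired with the same settings.

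3. List every tracer-filled neuron whose nucleus meets your counting rule, with the receptor channel hidden. Count each cell once.

4. Reveal the receptor channel and score each listed cell in individual optical sections. Require the signal to follow the soma or an attached dendrite through consecutive planes, since a flattened projection can superimpose separate structures.

5. Divide the number of receptor-positive, tracer-filled neurons by the number of tracer-filled neurons examined. Calculate this separately for each animal, and record SMI-32 labeling as an additional feature of the cells.

6. Report the positive cells as corticospinal pyramidal neurons immunoreactive for the subunit. State the area, layer and injection level, because the proportion describes this sampled population.

No additional principal-cell stain is needed before using the word "pyramidal." That the positive cells are large and in the minority casts no doubt on their identity, since each carries its own evidence of a spinal projection.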